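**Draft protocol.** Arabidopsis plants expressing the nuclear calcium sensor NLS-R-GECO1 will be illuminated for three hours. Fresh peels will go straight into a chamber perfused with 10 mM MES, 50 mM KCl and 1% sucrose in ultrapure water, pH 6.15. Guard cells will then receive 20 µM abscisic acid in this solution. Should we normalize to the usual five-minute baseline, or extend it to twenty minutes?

**Comments.** One bathing solution defines zero here, and a reference that mimics the treatment makes its effect look small. In nematodes, for instance, supposedly inert L-glucose can evoke the very response being tested with ordinary glucose.

That problem requires an active ingredient. In standard stomatal opening buffer it is the 20 µM CaCl₂, which drives nuclear fluctuations despite 50 mM KCl and must be omitted for the baseline. Your recipe has no added calcium, and there is no earlier bath to carry any over. A longer baseline would only add light exposure and delay.

1. Record five minutes at one frame every ten seconds.
2. Apply the hormone as drafted and record for 45 minutes.
3. Calculate (F − F₀)/F₀, taking F₀ as the mean of the 30 baseline frames.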